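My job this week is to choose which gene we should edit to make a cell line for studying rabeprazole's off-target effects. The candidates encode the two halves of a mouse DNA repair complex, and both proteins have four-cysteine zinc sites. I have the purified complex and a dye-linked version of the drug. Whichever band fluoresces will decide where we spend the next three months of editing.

The gene choice is only sound if the dye stays where it first reacts. Its disulfide can migrate to a partner's thiols before any final quench, sending us after the wrong protein. I will therefore give the complex 10 minutes with N-ethylmaleimide, then add 1 µM probe directly for 2.5 minutes and run a non-reducing gel. Free thiols get blocked, while most zinc sites stay reactive. As this is little tested, I will screen 0, 1, 10 and 50 mM blocker and order guides once the lowest effective dose gives a clear assignment.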